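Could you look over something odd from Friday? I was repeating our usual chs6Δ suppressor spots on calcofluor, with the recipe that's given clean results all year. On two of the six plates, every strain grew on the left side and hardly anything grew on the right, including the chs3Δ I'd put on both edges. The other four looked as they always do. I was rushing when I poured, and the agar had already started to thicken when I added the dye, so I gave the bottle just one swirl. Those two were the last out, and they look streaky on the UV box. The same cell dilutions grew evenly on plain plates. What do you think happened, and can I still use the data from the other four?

The dye almost certainly didn't mix into the thickening agar, leaving too little on the left of those plates and too much on the right. The streaks and even growth on plain plates both fit. Since even resistant chs3Δ failed on the right, that side probably had a very high dose or badly set agar.

Discard those two. The other four are probably fine as a qualitative result, but they came from the same bottle, so their dose may be off. I'd check them this way:

1. Look at them on the UV box, beside an older good plate if you have one. The fluorescence should be even and similarly bright.

2. Confirm that chs3Δ grew equally on both edges and that your sensitive control died at its usual dilution.

3. Compare the suppressors with your earlier runs, judging each against the controls on its own plate.

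If they pass, keep them as supporting data with a note about the pour, and repeat anything borderline, quantitative or meant for a figure.

Next time, hold the agar at 55°C, add the dye and stir for a minute before pouring. If it has started to set, remelt it before the dye goes in. A quick UV check before spotting will catch a bad plate before it costs you an experiment.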